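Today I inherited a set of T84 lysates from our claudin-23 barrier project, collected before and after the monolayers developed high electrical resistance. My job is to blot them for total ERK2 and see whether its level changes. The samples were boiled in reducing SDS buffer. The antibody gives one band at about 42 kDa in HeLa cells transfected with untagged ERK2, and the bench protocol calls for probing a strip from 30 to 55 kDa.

A band's position comes from whatever is left of a protein after SDS, reductant and heat have acted on it. Most proteins separate into individual chains and migrate close to their calculated mass. Some membrane proteins remain assembled. Native claudin-23 in T84 cells can appear around 130 kDa, probably for that reason, although the transfected protein in HeLa cells runs around 32 kDa. For that target I would need the entire lane and knockdowns to locate the signal.

What I am measuring, though, is ERK2. It is a soluble kinase whose interactions come apart on boiling in reducing sample buffer. Being extracted from cells with tight junctions does not change that, so the transfected lysate is a reasonable guide to position.

I will follow the bench protocol. After loading equal amounts and recording a total-protein stain, I will cut the 30 to 55 kDa strip and probe it. Then I will measure the 42 kDa band within the linear range, divide by each lane's total protein and compare early with mature monolayers.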